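What does irradiated soil have in common with an uninduced gene? Soil is irradiated so that every colony later grown from it can be attributed to an added bacterium. Hardy residents sometimes survive, however, and their descendants can make the newcomer appear to thrive.

An inducible auxin gene is left without inducer to show how plant cells grow without extra hormone. A trickle of expression can stimulate them anyway, shrinking the apparent effect of turning it on. Each baseline contains some of the activity that it was supposed to exclude.

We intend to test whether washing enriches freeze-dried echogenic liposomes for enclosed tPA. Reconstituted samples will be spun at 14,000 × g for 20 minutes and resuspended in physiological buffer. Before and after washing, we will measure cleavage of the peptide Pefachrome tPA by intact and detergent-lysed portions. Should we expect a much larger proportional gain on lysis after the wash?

This design also has a baseline that is assumed to leave something out.

| Case | Presumed inactive | Misreading |
|---|---|---|
| Soil | Resident bacteria | All colonies are the added strain |
| Plant cells | Uninduced gene | The gene does nothing |
| Liposomes | Enclosed tPA | All enzyme is outside |

Because enclosed tPA can cleave small substrates in these preparations, the gain may stay slight even when washing works. We would wrongly abandon the wash.

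Instead, treat washed and unwashed samples for five minutes with a two- to fourfold molar excess of PAI-1, a protein that inhibits only accessible tPA. The apparently uninhibitable remainder is the quantity sought, provided that it largely disappears when 0.5% Triton precedes PAI-1. Its share of the uninhibited intact rate should rise with successful washing. Since other labs get mixed results, also check the gain from Triton alone, corrected using free tPA. If there is a clear gain, count it with the protected activity and use the corrected lysed rate as the total.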